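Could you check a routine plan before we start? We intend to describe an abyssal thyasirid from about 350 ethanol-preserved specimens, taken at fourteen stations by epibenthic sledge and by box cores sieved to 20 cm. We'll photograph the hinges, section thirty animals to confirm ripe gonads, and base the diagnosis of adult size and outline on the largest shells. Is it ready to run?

Consider how many independent checks those stations really provide. Observations that pass through one filter agree about whatever it lets through. Microbiologists meet this when trace DNA gives a repeatable PCR band with the right sequence: neither repetition nor sequencing shows that the gene belongs to their bacterium.

Your filter is the gear. Sledges skim, and cores cover little ground, so large clams could escape at every station, possibly by lying deeper or being rare or patchy. Ripe gonads won't settle it, because bivalves can grow and change shape after maturity. You could understate size and even choose the wrong genus.

Hundreds of small, mature thyasirids don't establish full-grown size or form. First search regional trawl lots that brought up plenty of mud, including large shells filed as other species. Link candidates to yours by larval shell or DNA, and plot proportions against length. Without such material, report maximum observed length and ripe length separately, and state that full-grown size and form remain unconfirmed.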